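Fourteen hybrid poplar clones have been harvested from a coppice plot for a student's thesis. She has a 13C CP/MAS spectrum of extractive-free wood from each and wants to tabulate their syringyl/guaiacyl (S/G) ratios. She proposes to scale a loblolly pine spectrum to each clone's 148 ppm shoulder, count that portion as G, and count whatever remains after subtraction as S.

1. What would her quick calculation get wrong?

Despite a roughly correct order, her ratios would be compressed and about twofold too low, probably because subtracting pine's 153 ppm shoulder also deletes S signal.

2. What should she do instead?

She should fit peaks at 153 (S), 148.5 and 146.5 ppm (both G) to a representative clone, then vary only amplitudes across all clones. The ratio is the first area over the sum of the other two.

3. How can she check it?

Results differ among labs, so she should measure several clones by HSQC, treating agreement as support rather than proof.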